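Does a coating that passes inspection stay intact during the experiment? Thin evaporated carbon may cover its support completely, yet lift under a large dose of the ionic liquid whose wetting is being measured. Droplets supposedly on carbon then rest on the support.

A never-dried filter coating of charged layers and molybdenum disulfide can likewise survive assembly and then peel in water, probably through insufficient contact with its backing. Each layer looks secure until it meets the conditions of use.

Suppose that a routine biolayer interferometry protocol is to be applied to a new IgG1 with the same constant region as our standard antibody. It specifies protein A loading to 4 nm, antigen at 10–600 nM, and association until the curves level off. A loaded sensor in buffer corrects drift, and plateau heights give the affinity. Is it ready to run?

Not all the conditions that the layer will face are represented in that control, so detachment could pass unnoticed. Antibody is the coating here, protein A the support, and antigen the untried exposure. Loss would offset binding, and we would stop at a low plateau and mistake it for equilibrium.

Specifically, some antibodies are released faster once antigen binds, which a buffer reference never experiences. Sharing a constant region gives no assurance, so the protocol needs a pilot for this pair.

Dip equally loaded sensors into 600 nM antigen, unrelated protein and buffer, continuing well past the plateau for up to two hours. Include antigen against an unrelated antibody. If only the matching pair's raw trace falls faster than the reference, switch to covalent coupling. Even otherwise, confirm long capture runs against covalent curves and constants.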